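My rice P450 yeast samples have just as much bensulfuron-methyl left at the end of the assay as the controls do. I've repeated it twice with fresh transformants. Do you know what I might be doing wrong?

My best bet is too little active P450, which fresh transformants won't fix. Yeast's own reductase often supports plant P450s poorly, so use WAT11 or coexpress a rice reductase. GC-rich rice genes also often need codon optimization. With a GAL promoter, wash out the glucose and induce in 2% galactose for 16 to 24 hours at 25 °C, adding 0.5 mM 5-aminolevulinic acid to support heme synthesis.

Next, you could be missing slow turnover, since 5% conversion disappears into the error on a parent measurement. In cultures, drop the substrate to about 10 µM, extract cells and medium together, and look for the O-demethylated product by LC-MS.

Uptake may also be limiting, because bensulfuron-methyl is mostly charged near neutral pH. Try medium buffered at pH 5 to 5.5, with a cell-free control for acid hydrolysis.

The quickest way to separate these is to run a known bensulfuron-methyl metabolizer, such as rice CYP81A6, and an empty-vector control beside yours in both 24-hour cultures and microsomes, since either format can miss activity. Start with 1 mg/mL microsomal protein, 200 µM herbicide (binding can be weak) and 1 mM NADPH at pH 7.4 for an hour at 28 °C. Activity only in microsomes points to uptake, while failure of both enzymes in both formats points to the host, induction or detection. If only yours fails in both, check its CO difference spectrum. A good 450 nm peak then suggests this herbicide is at best a poor substrate. A missing peak is inconclusive, as active P450 can be too scarce to show one, so try expression in rice callus or Nicotiana benthamiana.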